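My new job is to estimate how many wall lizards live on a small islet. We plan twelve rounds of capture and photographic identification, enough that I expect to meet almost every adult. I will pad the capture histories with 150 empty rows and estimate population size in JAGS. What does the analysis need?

Catching nearly everyone may not make convergence easy. In JAGS simulations of species richness with a Beta(0.001, 1) inclusion prior, near-complete surveys give the worst R-hats. My empty rows use similar indicators, so I should check.

If abundance R-hat stays above 1.1, I will tabulate abundance from chains started with those rows excluded and included, after equal burn-in, before running longer. I will assess the capture parameters separately. I will quote the interval and R-hat only if those converge and all chains settle near the number caught. Otherwise I will report the sticking.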